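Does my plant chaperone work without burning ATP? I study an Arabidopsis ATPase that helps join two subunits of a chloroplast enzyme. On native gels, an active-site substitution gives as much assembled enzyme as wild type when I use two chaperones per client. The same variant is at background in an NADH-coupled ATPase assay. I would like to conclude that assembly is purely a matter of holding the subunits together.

Best answer: At two chaperones per client, no chaperone has to work twice. Your coupled assay only sees ADP that escapes into solution, so a variant that hydrolyses once and stays loaded could look dead while assembling everything. The human ribosome factor RIOK1 offers a precedent, since its "kinase-dead" D324A form appears to retain ADP and a phospho-aspartate. Your protein may differ, but rescue cannot tell you.

Incubate chaperone-client complexes in excess over alpha-labelled ATP, quench with acid to free bound nucleotide, and measure ADP on a TLC plate. Include wild type and a client-only blank.

Next, start with unjoined subunits and compare no nucleotide, 1 mM ATP and 1 mM AMP-PNP over an hour for both chaperones. Score assembled/(assembled + unassembled). Stimulation by the analogue would support a binding-driven mechanism, while a negative result could just mean that it is a poor substitute. Also check how much chaperone stays attached per client subunit.

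For now, you can claim only that continued ATP cycling seems unnecessary at this ratio.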